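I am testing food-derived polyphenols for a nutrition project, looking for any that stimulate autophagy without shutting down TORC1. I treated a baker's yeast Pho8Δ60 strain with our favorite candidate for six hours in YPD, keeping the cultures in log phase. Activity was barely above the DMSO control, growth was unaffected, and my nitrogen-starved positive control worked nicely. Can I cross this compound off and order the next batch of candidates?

Keep it for now, because this result is inconclusive. Your yeast spread their activated enzyme among new daughters throughout treatment. With a 90-minute doubling time, a compound driving one-fifth of starvation flux would yield only about a tenth of a four-hour starvation response. Unchanged growth does not remove that loss, and your positive control never suffered it.

1. Sample at least three log-phase cultures at OD600 0.3, ideally in synthetic medium, and divide each between compound and DMSO.
2. Halve these again. Arrest one half by adding one part fresh 2 M hydroxyurea in medium to nine parts culture. Keep the other dividing, with compound levels maintained.
3. Follow OD and collect 15–20 OD units at four and eight hours.
4. Compare protein-normalized activity between the arrested compound and DMSO samples. A widening gap supports induction.

Hydroxyurea with DMSO must stay at baseline, and Sch9 Thr737 should remain phosphorylated with both drugs present. The approach comes from one genetic activator, so confirm any hit by finding autophagic bodies in pep4Δ cells given only the polyphenol.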